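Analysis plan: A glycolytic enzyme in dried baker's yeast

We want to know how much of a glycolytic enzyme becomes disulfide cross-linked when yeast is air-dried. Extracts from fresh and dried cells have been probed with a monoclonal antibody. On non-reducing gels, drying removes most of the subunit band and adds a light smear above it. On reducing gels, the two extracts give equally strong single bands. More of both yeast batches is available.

We will determine where the enzyme migrates before exposing it to reductant. Oxidized subunits might run normally yet go unrecognized, so neither band loss nor recovery in reduced extract measures cross-linking. This behavior has qualitative support from only one protein, and a diagonal gel will test it here.

Cells will receive 100 mM N-ethylmaleimide for five minutes before breakage. Ladder-spiked extracts will run slowly in paired non-reducing lanes, one for direct blotting. Its partner will be excised, heated in DTT (initially 500 mM, 65 °C, 15 minutes, then titrated to maximal recovery), placed across another gel under reducing buffer, run and blotted.

The cross-linked share is roughly C/(C + D). Here D is the subunit spot on the diagonal and C sums the subunit-height spots from the smear, all unsaturated and on one scale. A strong D despite a faint direct band indicates concealed monomer. Aggregates excluded from the gel will be missed.

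Controls will verify constant total enzyme, a known disulfide dimer running below the diagonal, and comparable detection in reduced extracts with and without blocker.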